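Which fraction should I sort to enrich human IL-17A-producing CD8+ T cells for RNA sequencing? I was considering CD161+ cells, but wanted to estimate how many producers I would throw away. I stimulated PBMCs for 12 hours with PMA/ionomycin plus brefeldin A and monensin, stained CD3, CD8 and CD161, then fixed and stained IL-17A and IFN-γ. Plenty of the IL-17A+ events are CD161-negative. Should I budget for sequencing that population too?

Best answer: Repeat the measurement before spending that money, this time adding anti-CD161 after permeabilization. Strong stimulation takes much of the CD161 off the surface, apparently into the cell. Some of your negative producers may therefore be cells that a resting CD161+ sort would have collected.

Keep an unstimulated sample from each donor and treat it the same way throughout. Use your viability dye, then stain only CD3 and CD8 on the surface. Fix and permeabilize with Foxp3/transcription factor buffers and block Fc receptors. Now add CD161 clone DX12 alongside both cytokine antibodies, in permeabilization buffer, for 30 minutes at 4°C. DX12 works under these conditions, but other clones or buffers need testing. Wash twice in that buffer and acquire.

Gate with permeabilized fluorescence-minus-one tubes, and make sure a population that should lack CD161 stays negative. Among CD8+ T cells, calculate CD161+ IL-17A+ cells over all IL-17A+ cells, and likewise for IFN-γ. These fractions reflect surface and intracellular CD161 together.

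How much you will regain is uncertain, so run both staining orders on stimulated and resting cells from a few donors. For each order, divide the stimulated CD161+ frequency by the resting one. The later stain should come closer to one. If it remains low, look at cell death and stimulate for less time. In resting cells the orders should roughly match. Less signal after permeabilization points to epitope damage, while more points to background or an existing internal pool.

If a sizable negative population remains, test it directly, because recovery may be partial and the inhibitors may also trap new CD161. Sort resting cells by surface CD161, stimulate the fractions separately, and measure IL-17A in each. Multiplying each fraction's starting size by its IL-17A+ frequency estimates how many producers you would keep or discard. Base your budget on that.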